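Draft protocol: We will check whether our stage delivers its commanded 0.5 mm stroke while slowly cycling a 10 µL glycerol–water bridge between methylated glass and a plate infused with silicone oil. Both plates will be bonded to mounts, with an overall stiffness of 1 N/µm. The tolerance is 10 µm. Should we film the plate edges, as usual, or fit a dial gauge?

Comments: A lubricated surface is joined by liquid to a plain one, so lubricant may cross and pin the far contact line, probably as a ridge. On this glass, that roughly doubles the angle range while the infused end slides. It matters whenever the answer depends on the bridge's shape or force.

Your answer depends only on plate position. Capillary forces of around a millinewton will deflect this assembly by about a nanometre, pinned or not. Use the camera, which adds no contact load.

1. Calibrate the image against a stage micrometer.
2. Run the normal cycle, tracking both plate edges.
3. Accept the stage if the gap changes by 0.5 mm, within 10 µm, in both directions.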